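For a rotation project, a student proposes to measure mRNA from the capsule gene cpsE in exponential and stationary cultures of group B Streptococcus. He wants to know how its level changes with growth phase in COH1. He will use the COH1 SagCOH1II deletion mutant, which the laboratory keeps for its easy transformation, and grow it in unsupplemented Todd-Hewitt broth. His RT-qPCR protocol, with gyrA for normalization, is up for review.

The mutant is a sound substitute for this measurement. An easily transformed strain would be misleading if he wanted a typical nanR level for clonal complex 17. SagCOH1II, which most of that lineage carries, keeps out foreign plasmids and raises nanR mRNA by methylation, so strains without it, including this mutant and BM110, are low in that transcript. Adding sialic acid would also be a reason to use the parent, because the mutant then grows less than COH1.

His protocol specifies a capsule gene and broth with no supplement. In that medium, the deletion changes the expression of just two genes, nanR and a member of the system's own operon. Neither cpsE nor gyrA is affected, and the strain is otherwise COH1. There is no need to repeat the work in the parent.

He should collect replicate cultures at a fixed point in each phase, normalize cpsE as planned, and express the stationary value relative to the exponential one. The protocol can go ahead with the mutant.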